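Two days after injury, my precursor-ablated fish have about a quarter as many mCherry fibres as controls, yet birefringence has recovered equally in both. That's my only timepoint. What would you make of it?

My reading is that ablation reduced the labelled cells' contribution, but bulk muscle structure recovered anyway. Birefringence reports aligned myofibrils from any source, so surviving fibres or unlabelled precursors could restore it, especially in a small wound. The lower red count may also partly reflect simply having removed the cells carrying the label.

I wouldn't yet call the precursors dispensable, because a single timepoint could miss an earlier delay, and the remaining quarter might be enough.

Next time, follow individual fish before injury, a few hours after, and at one, two and four days, normalising birefringence to uninjured somites at a fixed orientation. Exclude fibres that were already red, or that redden within hours and then fade, since the latter have probably just taken up mCherry from ablated cells. Add phalloidin for total fibre counts, and EdU. Plenty of EdU-positive nuclei in mCherry-negative fibres would suggest compensation by unlabelled cells. If everything still matches controls, try a larger wound.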